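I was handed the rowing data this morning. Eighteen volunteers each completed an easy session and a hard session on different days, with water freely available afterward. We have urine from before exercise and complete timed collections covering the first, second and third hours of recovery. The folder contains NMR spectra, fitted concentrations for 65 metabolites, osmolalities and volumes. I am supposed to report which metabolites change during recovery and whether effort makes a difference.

My instinct is to divide by osmolality straight away, but people probably drank more after the hard session. Suppose osmolality went from 900 to 180 mOsm/kg. Any number that stayed put would rise fivefold after division, and I would credit the rowing. Fitted noise, a filled-in constant or perhaps a volatile compound could behave that way. Agreement with creatinine or probabilistic quotient normalization would not reassure me, since they also divide by a dilution factor.

So my first job is to open the spectra of the most watery samples and see whether the assigned peaks are really there. I will tally values below the quantification limit for every session and time, because a clean baseline says little about recovery. Broadly unreliable metabolites get excluded or confined to comparisons where they are measurable. That could cost a sizable part of the panel.

Where only a few readings are low, I will keep them with flags. True nondetects will enter as censored observations, with no constant substituted.

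Then comes the other decisive question: does each raw concentration follow osmolality? On logarithmic axes, I want a slope near one. A narrow, horizontal band argues against dividing. I must also look within each session and time, since a real increase during dilution could flatten the pooled line. I have no validated threshold, so I will judge with confidence intervals and assay precision in mind.

Anything independent of dilution leaves the normalized table with a written reason, and I will examine it undivided if it matters. For the rest, I will divide µmol/L by mOsm/kg, giving roughly µmol/mOsm, and model the logarithms.

Finally, I will revisit any curve shaped like 1/osmolality. Our complete collections let me multiply concentration by volume and compare excretion between sessions for matching hours. Some significant normalized differences may not hold up as excreted amounts.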